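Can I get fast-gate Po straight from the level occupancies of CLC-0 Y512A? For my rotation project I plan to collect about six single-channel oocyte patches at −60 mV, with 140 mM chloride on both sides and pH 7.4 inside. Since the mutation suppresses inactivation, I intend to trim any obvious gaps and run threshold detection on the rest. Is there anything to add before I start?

Yes, because trimming by eye can leave your Po too low. Y512A still closes both pores often under those conditions. Some of the extra closures last less than 200 ms and merge with the tail of the ordinary fast closures, so you would miss them.

Switch to C212S if you can. It has essentially no closures beyond 100 ms in your conditions. With either mutant, look over a copy filtered at 5 Hz to see the long closures, then idealize a separate 100 Hz copy into three levels. Delete every zero-current event longer than 50 ms, and take its duration out of the total time too. From the remaining times with zero, one and two pores open, calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).

Confirm that your fast closures average about 10 ms, in which case you lose under 1% of them. The cutoff has not been shown to beat others, and any shorter slow closures survive it. Use 50 ms, and report the fraction of time excluded and Po for cutoffs from 40 to 100 ms.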